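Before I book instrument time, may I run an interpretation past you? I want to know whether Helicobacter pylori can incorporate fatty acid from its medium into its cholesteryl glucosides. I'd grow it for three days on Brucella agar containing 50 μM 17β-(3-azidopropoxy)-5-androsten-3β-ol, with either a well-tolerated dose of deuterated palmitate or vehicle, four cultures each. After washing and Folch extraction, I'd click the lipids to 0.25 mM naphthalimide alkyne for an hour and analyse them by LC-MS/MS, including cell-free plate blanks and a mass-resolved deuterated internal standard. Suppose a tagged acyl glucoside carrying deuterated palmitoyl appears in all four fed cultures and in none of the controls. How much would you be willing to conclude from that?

The azide tells you the glucoside was built on the sterol you supplied, and the deuterium tells you where its acyl chain came from. Finding both in one molecule, with a fragment placing the label on palmitoyl, is strong evidence. The vehicle cultures exclude a native isobaric lipid, and the blanks exclude formation in the medium alone.

I do wonder whether the enzymes treat that azidopropoxy side chain as they would cholesterol's tail. They might process it more slowly or give different proportions of products. But the 3β-hydroxyl that receives glucose is intact, and acylation happens on the sugar, far from the modification. A poor substrate would mainly cost you signal, and in your scenario you have the product. Both arms also receive the analogue, and it cannot supply deuterium. Any distortion would matter for estimating native abundances, which you aren't attempting.

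So I would conclude that H. pylori takes up palmitate from its medium and incorporates it into the acyl chain of its cholesteryl acyl glucosides. Book the time.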